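**Are two measurements describing the same thing?**

The activity of a DNA replication start site is often read at a single point on a peak of newly copied DNA. A deletion that brings this point nearer the top raises the reading, even without greater activity.

A mouth bacterium appears to acquire virulence genes over the centuries when older specimens include more of an unrecognised relative without them. In each case, the portion observed changes and the whole gets the credit.

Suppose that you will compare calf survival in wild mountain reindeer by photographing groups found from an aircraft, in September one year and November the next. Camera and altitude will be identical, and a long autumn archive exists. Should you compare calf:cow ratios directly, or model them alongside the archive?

| Case | Portion observed | What shifts it | False conclusion |
|---|---|---|---|
| Replication | One point | Deletion | Stronger site |
| Bacteria | Recovered DNA | Specimen age | Genes gained |
| Reindeer | Groups found | Perhaps season | Better survival |

If November's groups hold a larger share of the mothers, the second year gains an unearned advantage.

Choose the model. Woodland caribou ratios can rise during autumn even though calves keep dying, possibly because mothers join conspicuous groups late. Mountain reindeer may differ, so estimate their own daily slope, b, allowing for year and separating growth from decline. Calculate observed ratio − b × (survey day − reference day), and carry both confidence limits of b, plus sampling error, into the comparison.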